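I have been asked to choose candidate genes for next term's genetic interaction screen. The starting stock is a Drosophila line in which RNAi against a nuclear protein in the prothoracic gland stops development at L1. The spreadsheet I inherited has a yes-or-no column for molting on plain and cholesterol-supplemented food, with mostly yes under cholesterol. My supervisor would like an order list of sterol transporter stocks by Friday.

The order only makes sense if this is a supply defect, and "molted" cannot tell me that. With several enzymes partly reduced, surplus cholesterol can still get most larvae to a small L2. I could spend a term screening the wrong genes.

Before ordering, I need the furthest stage reached. I'll feed knockdowns and controls vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone, plus 5β-ketodiol and 5β-ketotriol if obtainable, with npc1a RNAi as my supply reference. I'll stage them on day 5 at 25°C and keep the cholesterol vials going. Provided ecdysone yields plenty of L3, I'll compute (precursor − vehicle)/(ecdysone − vehicle) from L3 fractions and judge it against replicate scatter.

If cholesterol scores near one and development completes, I'll order transporters. An abrupt rise between compounds would send me to genes affecting that interval. A progressive climb would favor shared transcriptional regulators, although dosing could mimic it, so I'd first check enzyme transcripts in dissected ring glands. I'll tell my supervisor today why the list should wait.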